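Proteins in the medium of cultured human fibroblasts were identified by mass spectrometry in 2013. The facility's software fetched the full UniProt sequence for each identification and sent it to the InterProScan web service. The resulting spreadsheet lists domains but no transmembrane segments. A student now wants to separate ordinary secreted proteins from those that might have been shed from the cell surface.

**Does the spreadsheet show that these proteins lack anchors?**

No, their status is undetermined. At that time, the service could return normal domains while silently omitting helices for sequences identical to UniProt entries. Licensing was the reported reason, probably acting through stored matches that excluded TMHMM. Because the software fetched its queries from UniProt, every row is at risk.

**How should the student obtain usable calls?**

She should run TMHMM and SignalP directly on the complete sequences, distinguishing signal peptides from retained helices. Proteins with a retained helix become candidates for shedding. Alternatively, she can use an InterProScan installation that includes both predictors, with precalculated lookup disabled. If lookup cannot be disabled, she can change one residue conservatively in a working copy, avoiding the ends, hydrophobic stretches and catalytic motifs, and record the edit.

**How can she tell whether her current service has this fault?**

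She should submit a known membrane protein from UniProt alongside a copy with one substitution. Helices reported only for the copy reveal the fault. This check matters because the evidence is a practical observation with no measured failure rate.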